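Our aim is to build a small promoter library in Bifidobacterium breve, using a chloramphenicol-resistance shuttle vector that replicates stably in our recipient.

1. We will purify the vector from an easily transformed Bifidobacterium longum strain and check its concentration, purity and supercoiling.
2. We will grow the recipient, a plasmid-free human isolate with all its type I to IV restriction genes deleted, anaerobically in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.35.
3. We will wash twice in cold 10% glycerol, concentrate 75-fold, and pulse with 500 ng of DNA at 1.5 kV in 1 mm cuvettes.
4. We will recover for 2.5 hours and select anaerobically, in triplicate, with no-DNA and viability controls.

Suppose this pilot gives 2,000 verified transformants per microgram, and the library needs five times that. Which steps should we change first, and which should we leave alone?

At 2,000 transformants per microgram, each 500 ng pulse gives about 1,000 colonies, so the system works and needs only a moderate improvement. My first suspicion with a bifidobacterium would normally be restriction, but this recipient has had all four types deleted. Changing the donor strain or methylating the DNA should therefore gain little. The recipient has no resident plasmid to compete with, the vector replicates stably, and the DNA is checked for quality, so I see no reason to touch step 1.

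Step 4 also looks sound. Two and a half hours should allow chloramphenicol resistance to be expressed, and verified colonies show that selection works. A much longer recovery could raise the count simply by letting transformants divide, which would add no new promoters to the library.

That leaves getting DNA into cells that survive the experience. The pulse is 15 kV per centimetre, a reasonable field for these bacteria. A stronger one might help, but it could also increase killing and arcing. The cells are harvested young, washed cold and well concentrated, so I find no obvious fault there either. Glycerol gives less lasting osmotic support than sucrose because it enters cells, but I have been given no sign of poor survival that would make this the leading suspect.

What the outline lacks is a deliberate attempt to loosen the thick cell wall. Electroporation opens the membrane, but the plasmid must still cross the peptidoglycan. Sucrose in the growth medium provides osmotic support and is unlikely to do much to open that barrier. Glycine during growth interferes with cross-linking, so I would expect a tolerable dose to improve entry. I am fairly confident that this is the sensible first experiment, though much less sure that it will deliver the whole fivefold gain, since strains differ in sensitivity.

I would change step 2 first, comparing a few glycine concentrations up to about 1% with the present medium and harvesting at the same density. I would leave steps 1, 3 and 4 alone for that comparison, and use the existing viability controls to reject any dose that kills more cells than the improved uptake repays.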